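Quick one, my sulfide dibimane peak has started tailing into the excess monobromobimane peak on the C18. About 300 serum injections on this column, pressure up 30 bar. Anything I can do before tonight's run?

Serum residue on the guard or column inlet is the likeliest cause, so replace the guard cartridge and inline filter first. If pressure drops and a standard looks sharp, you're ready.

Otherwise, disconnect the detector and wash at half flow with 10 column volumes of 95:5 water/acetonitrile without buffer, then 20 of acetonitrile and 10 of isopropanol, watching the pressure. Backflush only if the manufacturer allows it. Return through acetonitrile and the water mix, then equilibrate with fresh mobile phase. Allow two to three hours.

Test with a spiked serum sample, aiming for resolution of at least 1.5. If it falls short, swap the column, or flatten the gradient around those peaks and recalibrate. Failing that, freeze the quenched derivatives in the dark until you can. Spin tonight's samples hard before loading to slow further fouling.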